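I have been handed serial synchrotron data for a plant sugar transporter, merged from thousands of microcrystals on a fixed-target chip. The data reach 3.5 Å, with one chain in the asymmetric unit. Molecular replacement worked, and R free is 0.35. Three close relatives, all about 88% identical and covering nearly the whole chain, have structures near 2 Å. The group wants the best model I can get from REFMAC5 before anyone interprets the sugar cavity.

A rushed job would probably leave R free needlessly high by including riding hydrogens. They add no parameters, so they look harmless, but in REFMAC5 at worse than 3 Å they usually cost about half a percentage point. Merging many crystals leaves me in that same range, so I will set MAKE HYDROGEN NO. The cause is unknown and the evidence comes from an older version, so I can check with paired runs.

I will keep automatic X-ray weighting, because a cautious fixed weight usually does worse.

First I will run 40 cycles with ProSMART homologue restraints and no jelly-body restraints, using EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. That output then gets 20 cycles with jelly-body restraints alone, at sigma 0.01. The first run pulls the model towards the relatives, and the second lets it settle into my data.

I will repeat this with different sets of relatives, weigh R free against MolProbity percentile, and inspect the difference maps before anyone studies the cavity.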